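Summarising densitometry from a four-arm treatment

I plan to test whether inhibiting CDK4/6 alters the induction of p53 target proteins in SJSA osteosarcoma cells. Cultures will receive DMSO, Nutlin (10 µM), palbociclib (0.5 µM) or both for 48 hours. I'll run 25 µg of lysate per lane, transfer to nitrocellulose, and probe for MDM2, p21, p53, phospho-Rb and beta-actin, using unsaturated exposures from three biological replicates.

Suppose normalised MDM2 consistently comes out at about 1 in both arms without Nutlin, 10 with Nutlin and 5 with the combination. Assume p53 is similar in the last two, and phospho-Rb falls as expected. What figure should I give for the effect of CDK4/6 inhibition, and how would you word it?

The relevant comparison is the combination against Nutlin alone. Both arms without Nutlin sit at about 1, so Nutlin induces MDM2 tenfold without palbociclib and fivefold with it. The induced level is therefore halved. Subtracting baseline gives increments of 9 and 4, a reduction of about 56%, which is also valid if labelled as the increase above baseline.

One concern is whether palbociclib acts through something other than CDK4/6. To change the interpretation, another target would have to be engaged strongly enough at 0.5 µM to explain much of a twofold effect. This is a conventional concentration for a fairly selective inhibitor, whose off-target actions are mainly a concern at several micromolar. The fall in phospho-Rb is consistent with the intended action, particularly in the palbociclib-only arm, since Nutlin itself lowers phospho-Rb through p21. An off-target explanation is therefore unlikely. A second inhibitor would broaden the claim but is not needed to report this result.

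Another concern is whether the blot could create the difference, given that SJSA cells have amplified MDM2 and produce strong bands. The exposures are unsaturated, and any remaining compression of the strongest band would tend to understate the reduction. A normalisation artefact would require actin to double specifically in the combination, which is implausible at equal protein loading. Similar p53 levels also argue against reduced p53 accumulation as the explanation, although the blot does not distinguish MDM2 synthesis from turnover.

The figure to give is about 50%. Suitable wording is: “CDK4/6 inhibition with palbociclib (0.5 µM, 48 hours) reduced MDM2 protein in Nutlin-treated SJSA cells by approximately 50%, from about tenfold to fivefold over vehicle, without appreciably changing basal MDM2 or p53 accumulation (three biological replicates).” The p21 result should be reported separately from its own measurements.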